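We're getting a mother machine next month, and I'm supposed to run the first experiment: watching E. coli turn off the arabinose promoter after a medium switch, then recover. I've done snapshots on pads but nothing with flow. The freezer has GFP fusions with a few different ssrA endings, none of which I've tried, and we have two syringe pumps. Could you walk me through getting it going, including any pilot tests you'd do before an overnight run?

Choose the tag first. Compare your fusions with untagged GFP on pads, inducing with 0.2% arabinose in M9 glycerol, then washing it out. Take the fastest fading one that starts clearly visible. I'd bet on AAV or ASV, as LAA and LVA can be too dim.

Join the pumps at a Y close to the chip, prime out bubbles, and time a switch with fluorescein. Then run a short pilot with cells to check focus, bleaching and growth.

For the overnight, passivate with BSA, load concentrated exponential cells, ideally nonmotile, and flow about 10 µL/min at 37 °C. Image every five minutes through four hours with arabinose, four without, and six with it again. Adding glucose sharpens shutoff but changes growth. Prewarm media to limit bubbles, and fill syringes generously.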